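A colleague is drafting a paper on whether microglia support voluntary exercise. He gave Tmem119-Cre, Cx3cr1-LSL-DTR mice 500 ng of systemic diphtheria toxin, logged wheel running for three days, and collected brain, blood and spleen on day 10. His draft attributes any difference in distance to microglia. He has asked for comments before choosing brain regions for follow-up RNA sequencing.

The attribution needs testing before he sequences anything. Lung interstitial macrophages express both drivers, and about a tenth of his dose removes them. His harvest omitted lung and could have followed its recovery anyway. He should select organs from body-wide expression, give 0, 50, 150 and 500 ng, and count each candidate population alongside microglia on days 1, 3 and 7. He should then measure running at a dose verified to deplete lung cells while sparing microglia. An effect on running is unproven, but finding one would undermine a solely microglial explanation.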